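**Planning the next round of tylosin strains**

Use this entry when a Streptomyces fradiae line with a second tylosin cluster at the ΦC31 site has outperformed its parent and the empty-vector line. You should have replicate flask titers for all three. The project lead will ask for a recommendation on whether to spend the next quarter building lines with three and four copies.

1. Hold the recommendation, because integration changed both cluster number and location. One relocated copy may deliver the whole gain.
2. Delete the parent's cluster and confirm that production stops, so it cannot contribute.
3. Integrate one verified copy at the ΦC31 site to isolate location.
4. Ferment independent clones alongside all three lines. Relocation helps in some labs and not others, so test every background.
5. Pursue more copies if two clearly beat the relocated one, since the additional copy then contributes. If they tie, examine integration sites and precursor supply first.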